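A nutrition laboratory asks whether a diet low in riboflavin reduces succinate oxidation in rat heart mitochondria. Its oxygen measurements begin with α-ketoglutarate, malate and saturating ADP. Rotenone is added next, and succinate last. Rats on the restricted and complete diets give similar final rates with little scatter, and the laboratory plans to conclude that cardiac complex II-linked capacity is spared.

**1. Why is the conclusion premature, even though complex I was blocked?**

Rotenone leaves aspartate aminotransferase active. With α-ketoglutarate supplied, this enzyme favours oxaloacetate, which inhibits complex II. Inhibition in both groups could mask a dietary effect despite ample ADP and low scatter.

**2. Which measurement should decide the matter?**

The diets should be compared with glutamate present, because it removes oxaloacetate. Omit α-ketoglutarate and use 10 mM glutamate with 2 mM malate. Supply 2 mM ADP and 10 mM pyruvate, then approximately 1.5 µM rotenone and 10 mM succinate, verifying the doses by titration. Compare absolute plateau rates, and confirm with the last two additions reversed.

**3. Could the original rates simply be corrected?**

No, because suppression may vary with diet and tissue. Mouse brain mitochondria can lose roughly two-fifths or more of their succinate rate, but that evidence is thin, the mechanism is presumed, and rat heart may behave differently. Measure it for each heart in parallel runs as 1 − (succinate rate on α-ketoglutarate / succinate rate on glutamate). Relieving it need not uncover a deficit.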